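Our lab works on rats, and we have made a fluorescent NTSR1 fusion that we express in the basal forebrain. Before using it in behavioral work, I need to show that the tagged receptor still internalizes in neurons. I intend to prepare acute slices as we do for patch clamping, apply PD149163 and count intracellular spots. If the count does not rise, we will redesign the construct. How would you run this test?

Put 1 μM SR48692 in your recovery and holding chambers, and leave each slice there until you image it. This reversible antagonist shields NTSR1 from the neurotensin that cutting probably releases. With routine patch-clamp recovery, a functional fusion might internalize beforehand, respond weakly and be wrongly discarded.

After 30 minutes at 33 °C, store the slices at room temperature. On the rig, perfuse antagonist-free, carbogenated ACSF at 31–34 °C, acquire a reference stack and introduce 10 μM PD149163. Keep the dose that high, because it can drive uptake despite lingering antagonist. Recount the same cells every 15 minutes for an hour. Run one control without agonist and another that never leaves antagonist, expecting neither to gain spots.

Between runs, clean parts that touched SR48692 with 70% ethanol followed by water, and replace those that touched agonist.

These settings rest on limited experience in mouse midbrain. Check them in rat forebrain by also stimulating slices recovered your usual way. If well-labeled membranes respond slowly, extend the wash before blaming the construct.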